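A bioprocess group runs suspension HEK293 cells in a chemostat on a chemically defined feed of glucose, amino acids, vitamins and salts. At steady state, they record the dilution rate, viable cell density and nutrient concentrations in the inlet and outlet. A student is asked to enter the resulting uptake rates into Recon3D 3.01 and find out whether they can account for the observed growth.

Most people would first close sinks and demands, allow only feed components and oxygen in, and maximise biomass.

**1. Why does that predict washout at every dilution rate?**

Growth is zero because membrane phospholipids need the placeholders Rtotal, Rtotal2 and Rtotal3. The network builds real fatty acyl-CoAs but has no way to turn them into these placeholders.

**2. Why not reopen the triglyceride sink, which restores growth?**

It runs backwards, acting as a second feed that the reactor lacks. Its carbon and energy would spoil the balance being tested.

**3. What should the student do instead?**

The student should keep those closures and add three cytosolic reactions:

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Temporary demands must show that every donor is producible, including the chosen octadecadienoyl isomer, as humans cannot synthesise linoleate. Phospholipids and biomass should then form on the feed, and neither ATP nor carbon should arise without uptake. The donor ratio is assumed, so lipid fluxes remain unvalidated.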